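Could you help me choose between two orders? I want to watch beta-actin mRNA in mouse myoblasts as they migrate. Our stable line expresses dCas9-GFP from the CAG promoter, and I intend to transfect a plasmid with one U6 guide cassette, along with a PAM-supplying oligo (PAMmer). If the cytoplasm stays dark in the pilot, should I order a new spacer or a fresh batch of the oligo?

Hold both orders. In human U2OS cells with strong constitutive dCas9 expression, one cassette can leave abundant mRNA visibly unlabeled because guide dose limits relocation. Your myoblasts may share that problem, so test for it.

Put three or six tandem copies of your existing cassette on one plasmid with an mCherry marker. Compare it with one copy, giving each PAMmer and a copy-matched non-targeting control at equal total DNA. Measure cytoplasmic intensity and the cytoplasm-to-nucleus ratio in red cells. If the targeting guide beats its control and smFISH agrees, keep your spacer.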